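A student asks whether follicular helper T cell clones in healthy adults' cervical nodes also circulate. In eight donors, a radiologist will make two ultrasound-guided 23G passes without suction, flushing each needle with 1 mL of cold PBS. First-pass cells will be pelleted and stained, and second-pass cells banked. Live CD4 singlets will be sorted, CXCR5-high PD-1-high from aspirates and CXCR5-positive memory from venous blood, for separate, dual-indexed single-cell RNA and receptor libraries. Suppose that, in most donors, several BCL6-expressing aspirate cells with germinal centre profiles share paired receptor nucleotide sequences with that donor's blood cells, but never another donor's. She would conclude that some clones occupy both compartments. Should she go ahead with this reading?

Needle aspirates pick up blood, so the first possibility I weigh is that she is comparing blood with itself. Circulating cells in the aspirate would share receptors with the venous sample, and only within the same donor, so the absence of matches between donors cannot exclude this. Avoiding suction reduces bleeding without eliminating it, and the surface gate alone might admit a few activated blood cells.

However, the matching aspirate cells themselves express BCL6 and have germinal centre profiles. Circulating CXCR5-positive memory cells generally express little BCL6 and lack that programme, even when PD-1 is raised, and handling in cold PBS is unlikely to create it. Because identity and receptor are read from the same cell, blood carryover is a poor explanation for these particular matches.

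Could sequences have crossed between samples instead? Separate libraries prevent blood and aspirate cells from sharing droplets or ambient RNA during capture, and dual indexing limits misassigned reads. Widespread leakage should also produce some matches between donors processed together. Independent generation of the same receptor is another possibility, but identical nucleotide sequences in both chains, recurring in most donors, strongly favour common ancestry.

I also notice that the sorting gates differ and that one needle pass samples only a small part of a node. Those features would complicate comparing clone frequencies or interpreting absent matches, but they would not manufacture shared clones. Her claim is only that some clones have members in both places. It does not require the blood cells to have left a germinal centre, or the two populations to function alike.

I am fairly confident that the risk of artefactual sharing is low. She should go ahead with her reading that some clones occupy both compartments.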